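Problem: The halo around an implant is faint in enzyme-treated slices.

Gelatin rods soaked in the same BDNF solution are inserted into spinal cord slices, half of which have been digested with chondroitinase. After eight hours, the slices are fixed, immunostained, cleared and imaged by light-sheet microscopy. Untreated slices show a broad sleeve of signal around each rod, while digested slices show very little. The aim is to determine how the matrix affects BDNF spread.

Check the rods before concluding that spread is impaired. Equal soaking only makes them equal at insertion. Altered tissue may empty an implant faster or destabilise its protein, so a halo can start brighter than the control and later almost disappear. Masking the rod discards the evidence.

1. Repeat with earlier fixation, for example at one, two and four hours as well as eight. Process both groups together and include blank rods.

2. In every slice, measure a thin shell just inside the rod's surface. If it saturates, add a shorter exposure, identical for all groups.

3. Measure the tissue in 10 µm shells out to about 200 µm. Subtract the corresponding blank-rod values from rod and tissue readings. Scale to one common reference, such as the mean innermost shell of the earliest controls.

4. Calculate each profile's area. For intensity I at distance d from the surface, fit log I against d (exponential) and against log d (power law), and choose from the residuals. The slope describes decay.

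5. Compare rod signals first, using a treatment-by-time ANOVA with confidence intervals. Check that the fitted intercepts tell the same story, although they come from tissue and cannot replace rod readings.

6. Where rods match, attribute area and slope differences to the tissue. Where they diverge, report the depletion and use the earlier, matched times. Dividing by final rod signal is not a validated fix, because the halo includes protein released earlier. If only a depleted endpoint exists, state that source and tissue effects are inseparable.

7. Call a gradient steady only if successive profiles within that group agree.

The evidence for this problem is narrow, coming from Fgf8 beads in embryonic brain, so let your own time course set the usable window. A dim rod does not distinguish faster release from degradation, and it may account for only part of the missing halo.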